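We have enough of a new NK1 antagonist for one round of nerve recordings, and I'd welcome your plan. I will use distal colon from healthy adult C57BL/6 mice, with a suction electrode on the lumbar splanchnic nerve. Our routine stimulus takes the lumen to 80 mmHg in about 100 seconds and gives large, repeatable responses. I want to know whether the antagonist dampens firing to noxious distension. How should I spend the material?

The usual approach would be to repeat your routine ramp with and without drug, but that ramp misses even aprepitant, an established NK1 blocker. Its large responses show only that the preparation is working. In isolated mouse colon, aprepitant and the release inhibitor cromolyn each reduce the overall response by around a third when filling is slow and continues to 120 mmHg.

Quiet the muscle with 10 µM atropine and 10 µM nifedipine. With the outflow shut, record two reference fills to 40 mmHg at 1 mL/h. Then give separate colons your antagonist, vehicle or 10 µM aprepitant as the positive control. Keep treatment running during a single fill from 0 to 120 mmHg at the same rate, which takes about 6-10 minutes. Either duration or pressure could account for the difference between protocols, so preserve both.

Convert baseline-subtracted firing to a percentage of the second reference peak, and compare areas under the pressure-response curves. Spend your material on this experiment.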